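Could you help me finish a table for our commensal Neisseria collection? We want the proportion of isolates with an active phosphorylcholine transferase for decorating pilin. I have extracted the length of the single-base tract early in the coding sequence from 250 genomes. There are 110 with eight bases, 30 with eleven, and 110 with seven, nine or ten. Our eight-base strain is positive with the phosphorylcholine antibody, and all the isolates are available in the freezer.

Most people would begin by marking eight and eleven ON because both are in frame, giving 56%. However, eleven adds an amino acid, and that alone can leave a transferase without detectable activity. The evidence is confined to one enzyme, so test your allele before calling it either way.

1. Give frame and function their own columns. Predict eight ON where the gene otherwise matches your positive strain, and seven, nine and ten OFF.
2. Mark the 30 eleven-base isolates unresolved. Assuming all 110 eight-base genes match, report 110/250 to 140/250, or 44% to 56%.
3. Thaw several unrelated eleven-base isolates, your positive strain and a frameshifted control. Resequence the tract from the cultures you harvest.
4. Blot denatured samples for phosphorylcholine, since nearby sugars can mask it on whole cells. Probe for pilin too, because a negative means nothing if pilin is absent.
5. Score eleven ON if the modification is consistently present and OFF if it is consistently undetectable. If results are mixed, inspect the other pathway genes.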